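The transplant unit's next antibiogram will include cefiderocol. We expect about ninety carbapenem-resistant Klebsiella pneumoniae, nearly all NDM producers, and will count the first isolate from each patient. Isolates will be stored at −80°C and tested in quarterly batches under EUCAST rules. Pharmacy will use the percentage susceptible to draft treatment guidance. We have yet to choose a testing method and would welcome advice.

Review: A percentage built from pass-or-fail calls is fragile when much of the population lies close to the pass mark. Any consistent push from the test materials moves many calls the same way, and collecting more samples does not average it out.

NDM-producing Klebsiella can be such a population for cefiderocol, and the known error with discs is towards resistance. Disc brand and agar probably contribute, since the drug's entry depends on available iron. Pharmacy might see a small minority listed as susceptible when most are, and drop a useful drug.

I recommend iron-depleted, cation-adjusted broth microdilution for all ninety, since most discs might need confirming anyway. If you do screen with 30 µg discs, accept only susceptible zones outside the area of technical uncertainty. Resolving that area alone is insufficient, because smaller zones can also be falsely resistant. Obtain an MIC for all the rest, taking ≤2 mg/L as susceptible under the current table. Then divide the clearly disc-susceptible plus MIC-susceptible isolates by all isolates tested, and print the method beside the figure.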